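Whatever travels with a sample can spoil the step that detects it, while a clean control performs perfectly.

In sequencing, an enzyme mix called USER II opens hairpin adapters that have been joined to DNA. It cuts free adapter well, but add it straight to the finished, heated joining reaction and most product stays closed. Some unidentified leftover probably inhibits it, and purifying first restores cutting.

In antimicrobial screening, fluorescent bacteria report membrane damage through the ratio of two spectral peaks. Acidic culture fluid rich in lactate can flatten both, even in strong buffer. Nobody knows the mechanism, but again a precaution that looks sufficient lets the sample's history reach the readout.

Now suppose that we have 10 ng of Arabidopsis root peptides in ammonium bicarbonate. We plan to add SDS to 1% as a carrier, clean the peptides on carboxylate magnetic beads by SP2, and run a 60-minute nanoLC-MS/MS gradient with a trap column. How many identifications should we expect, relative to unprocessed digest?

Here too, we trust one step to shield a sensitive measurement from something abundant, and whatever slips through can depress the signal. Our leftover is detergent, our shield is the bead wash, and our clean control is the unprocessed digest. Expect only about a quarter of its identifications, probably because residual SDS disturbs separation and detection. The bacterial ratio can err either way, but this count errs low, and we might blame the roots.

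No analogy gives you the limits, so learn them. SP2 manages 5% SDS with 250 ng of peptide, but only about 0.1% with 10 ng. Omitting the carrier also loses peptides, probably to surfaces, so our remedy is a substitution. Make a 2% stock of equal parts polyethylene glycol (PEG) 200, 400, 600, 3000, 4000 and 8000. Leave out the SDS, and bring the digest to 0.01–0.1% PEG before adding beads. With a trap column, that can more than repay the clean-up losses.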